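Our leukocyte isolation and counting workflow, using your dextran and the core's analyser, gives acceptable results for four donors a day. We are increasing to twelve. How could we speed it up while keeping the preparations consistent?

I'd run three staggered batches of four, keeping the protocol that already works. Processing twelve together leaves the last tubes sitting longer in dextran or as pellets, which can change recovery and activation. Book the bleeds about 45 to 60 minutes apart so that each batch sediments while the previous one is washing, and spread study groups across batches.

Most of the time savings come from preparation. Label tubes and aliquot dextran and buffers beforehand, using one dextran lot, and bring the dextran to your usual working temperature. Keep blood volume and tube type fixed, because column height affects sedimentation. A repeating dispenser for buffers, a timer for each batch and a second person for harvesting and washes will help most. I wouldn't shorten sedimentation or spin harder.

Book three analyser slots with the core, send the sample list ahead, and ask whether your tubes and volumes suit the autosampler. Count each batch at the same interval after its last wash, ideally within an hour, mixing gently just before sampling. If they can offer only one slot, take your totals by chamber as each batch finishes. If all twelve bloods must arrive together, two people handling six each is better than leaving a batch waiting for hours.

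Before switching, split blood from three or four donors between the current and new schedules, including the longest expected wait. Compare yield, viability and differential, plus CD11b or your functional readout if activation matters. If the analyser is peroxidase-based, such as an ADVIA, use its baso channel total and take the suspension's differential from cytospins or flow, since neutrophils lose peroxidase during isolation and some read as monocytes. Whole blood percentages are a quicker substitute if they agree with those counts in this trial.

Once running, log bleed, harvest and count times, and plot recovery by batch so that drift shows early. If the last batch is consistently worse, drop to two batches a day until you've found the delay. Give each donor a separate rack and cap colour, as swaps become much easier with twelve.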